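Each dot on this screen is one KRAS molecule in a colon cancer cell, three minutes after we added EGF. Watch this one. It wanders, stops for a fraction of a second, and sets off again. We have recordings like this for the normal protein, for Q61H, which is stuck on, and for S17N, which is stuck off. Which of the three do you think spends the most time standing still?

If you chose Q61H, you counted only effectors. But anything slow that binds KRAS can stop it. S17N grips its activator, SOS1, and with EGF present, SOS1 stands still about twice as much as the effector BRAF. That is probably why the inactive mutant can beat both others.

So list the partners on both sides, track them under the same stimulus, and ask whom each variant spends its time with. Take starved wild-type as your baseline. Not every lab sees this pattern, so measure it yourselves, then deplete SOS1 and see whether it disappears.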